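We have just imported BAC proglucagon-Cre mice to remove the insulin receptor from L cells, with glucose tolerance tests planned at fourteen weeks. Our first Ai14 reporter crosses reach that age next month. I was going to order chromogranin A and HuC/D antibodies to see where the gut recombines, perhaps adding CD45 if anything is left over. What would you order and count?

Order GLP-1, vimentin and α-smooth muscle actin. Expect your leftovers to be hormone-negative mesenchymal cells within the villi, which none of your three antibodies would identify. Some take up the vimentin stain and others the actin stain. They turn up only after birth, so fourteen weeks is a suitable age.

Make the lamina propria a primary count from the first slide, with epithelium tallied separately. Cover many villi, proximal duodenum included, because these slender cells occur in groups. Call them stromal when confocal imaging shows a core location, spindle shape and no GLP-1. Vimentin by itself also picks up occasional L cells.

In each mouse and region, work out the share of GLP-1 cells that are red (coverage), the share of all red cells, cores included, that contain GLP-1 (specificity), and the share of villi with red cores.

This stroma can apparently generate a knockout phenotype, though metabolic effects are unestablished. If yours is labelled, check Insr expression and deletion in separate stromal and epithelial preparations, and retrace in the knockouts. Should both express Insr, verify your findings with an epithelial driver.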